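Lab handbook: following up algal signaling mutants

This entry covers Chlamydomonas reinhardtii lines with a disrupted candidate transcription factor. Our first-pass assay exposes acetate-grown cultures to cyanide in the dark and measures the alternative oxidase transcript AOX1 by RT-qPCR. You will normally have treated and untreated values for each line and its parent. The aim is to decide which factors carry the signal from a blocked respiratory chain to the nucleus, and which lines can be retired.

Retiring every line that still responds could discard the true relay. Cyanide is reactive and may reach the promoter by another route, as it does at Candida albicans AOX2. That precedent does not establish the same behavior in algae, so check it here.

1. Test parent and mutant with unrelated inhibitors, such as antimycin A and myxothiazol, alongside cyanide. Unusually strong induction with different genetic requirements suggests an extra route.

2. Keep cultures dependent on respiration, and pilot doses and times, because a weak or missed respiratory signal spoils the comparison.

3. For each compound, calculate (mutant treated − mutant untreated)/(parent treated − parent untreated) on one linear scale. Low values with selective inhibitors implicate the factor, whatever cyanide shows.

4. Treat strains lacking each target, which is Complex IV for cyanide and Complex III for the others. Use their own untreated baselines, which may be elevated. Induction that persists without the target indicates another route.

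5. Retire a line when inhibitors agree on retention and target loss abolishes induction. Until then, record only "retains cyanide induction."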